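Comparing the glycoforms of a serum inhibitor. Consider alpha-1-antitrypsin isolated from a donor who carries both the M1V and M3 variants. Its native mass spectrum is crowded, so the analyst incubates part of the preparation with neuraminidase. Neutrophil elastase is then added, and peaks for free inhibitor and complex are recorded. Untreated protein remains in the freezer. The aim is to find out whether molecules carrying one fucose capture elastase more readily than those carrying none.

A digestion that simplifies a spectrum must also be treated as a change to the protein's function. It seems reasonable that any fucose effect would survive neuraminidase, because the fucose does. Yet core fucose favors elastase complexes of M1V only while the glycan is sialylated. After desialylation, matching forms with and without fucose give essentially the same ratio. The likely explanation, which remains an inference, is that fucose repositions the Asn271 glycan (precursor numbering), whose tips can reach the reactive center loop.

The frozen protein is therefore essential.

1. Assay untreated and desialylated aliquots with the same substoichiometric elastase dose, wherever the peaks can be resolved. Confirm complete digestion, because one sialic acid (291 Da) resembles two fucoses (292 Da).
2. Pair peaks differing only by one fucose (146 Da). Keep the variants apart. M3 is just 14 Da lighter than M1V and shows no fucose effect even when sialylated.
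3. Calculate R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated), from at least three independent experiments. These ratios are not equilibrium constants.
4. Share a reference only when F and its uncertainty fall within assay tolerance around one. Expect one reference for desialylated M1V and two for untreated M1V. If digested M1V gives F above one, check for residual sialylation and adducts.
5. Identify linkages in another aliquot with neuraminidase and galactosidase. Antennary fucose protects a galactose, leaving that isomer 162 Da heavier than the core isomer. If GlcNAc adducts interfere, add N-acetylglucosaminidase to widen the gap to about 365 Da.
6. Locate the fucose by glycoproteomics. Expect mostly core fucose at Asn271, with antennary fucose mainly at the distant Asn107.

Answer the original question from the untreated aliquot. A null result after trimming cannot exclude an effect in the intact inhibitor, and each protein and variant needs its own comparison.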